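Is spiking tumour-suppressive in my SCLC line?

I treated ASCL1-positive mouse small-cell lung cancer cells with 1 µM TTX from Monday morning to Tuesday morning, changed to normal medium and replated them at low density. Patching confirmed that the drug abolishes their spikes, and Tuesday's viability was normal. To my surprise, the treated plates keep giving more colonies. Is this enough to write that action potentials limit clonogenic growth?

No, because your cells were silent only until Tuesday, and the colonies grew afterwards. Neurons respond to prolonged silencing by turning up their excitability, and these cancer cells appear to do likewise. Your medium change may have delivered a stimulus, in which case the extra colonies suggest that spikes encourage growth.

The decisive addition is a set of plates that stays in 1 µM TTX until staining, with fresh drug at each feed. Run it beside vehicle and your present schedule. Put a non-excitable line through all three conditions to check specificity. Keep colonies as the endpoint, since next-day viability can miss the effect.

If spikes drive growth, expect continuous TTX to give the fewest colonies and your present schedule the most, while the control line stays level.

Also collect lysates before treatment, under TTX and at several times after the medium change. A jump in phospho-CREB would support an overshoot. That explanation rests on indirect evidence, so use your patch rig to see whether firing really rises above baseline.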